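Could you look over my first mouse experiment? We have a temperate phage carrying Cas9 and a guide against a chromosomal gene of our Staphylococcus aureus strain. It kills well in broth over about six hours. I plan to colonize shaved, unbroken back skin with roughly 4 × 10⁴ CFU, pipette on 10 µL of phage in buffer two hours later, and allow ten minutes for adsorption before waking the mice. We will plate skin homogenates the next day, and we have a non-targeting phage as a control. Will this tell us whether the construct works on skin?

What stands out is that your construct needs six hours to kill, while 10 µL of buffer will dry on skin in about 15 minutes. Your ten-minute wait covers attachment, but the bacteria must then make Cas9 and its guide, and drying probably suppresses that. You could see no killing even at a multiplicity of infection (MOI) of 500. I would deliver the phage in a hydrogel.

1. Pick a sterile, water-based gel with no antimicrobial additives. Check that your phage stays active in it and that your strain survives it.
2. Multiply the MOI by the CFU present at treatment. If that is still 4 × 10⁴, an MOI of 500 needs 2 × 10⁷ particles, or 10 µL at 2 × 10⁹ per mL.
3. Shortly before dosing, gently mix that into about 40 µL of gel. Make non-targeting and phage-free gels the same way, since moisture alone can alter growth. Keep both phages in buffer as extra groups to see whether the vehicle matters.
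4. Under anesthesia, dispense with a positive-displacement pipette and coat the entire colonized patch.
5. Leave it wet, and let each mouse wake alone without loose bedding before it goes back to its cage.
6. Pilot this first to see whether the patch stays moist for your six hours. If the gel dries or is groomed away, use more or give every group a non-absorbent cover. Recover bacteria from the covers at harvest too.

Report killing as mean log₁₀ CFU with non-targeting phage minus mean log₁₀ CFU with targeting phage, within each vehicle.

The evidence for gel is narrow, and it may help partly through better retention or contact. Even so, if you see no killing, check hydration before you raise the dose or change the guide.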